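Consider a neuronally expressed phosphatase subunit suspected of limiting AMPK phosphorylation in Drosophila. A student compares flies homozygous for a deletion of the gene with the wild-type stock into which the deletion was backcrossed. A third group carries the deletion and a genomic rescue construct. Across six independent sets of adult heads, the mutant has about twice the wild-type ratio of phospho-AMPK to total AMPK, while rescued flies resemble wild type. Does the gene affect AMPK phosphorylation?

The gene was removed by a deletion, so none of these flies expresses an RNAi hairpin. This decides how a twofold change should be read. When Gal4 drives a hairpin in neurons, head phospho-AMPK can rise by about that much even if the hairpin has no target, and a knockdown must then be judged against a driven non-targeting hairpin. A deletion experiment has no such contribution to account for. The backcrossed wild type is the proper reference.

The student should therefore proceed with the standard analysis. With genotypes reared together and run on the same gels, she calculates the phospho-to-total ratio for each independent sample. She then divides the mutant value by the wild-type value, tests that contrast and reports its confidence interval. She also compares rescued flies directly with mutants, and uses the loading control to check whether total AMPK has changed.

If the intervals support both the rise and its reversal, she can conclude that losing the gene increases AMPK phosphorylation in heads. Whether the phosphatase acts directly on AMPK is a separate question.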